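Weighing out arginine-rich calf thymus histone is meant to deliver a known dose of histone H3. The powder can consist mostly of other histones that purify with it, so the dose is overstated and their effects are attributed to H3. A bulk measurement includes a protein's companions, whatever the label says.

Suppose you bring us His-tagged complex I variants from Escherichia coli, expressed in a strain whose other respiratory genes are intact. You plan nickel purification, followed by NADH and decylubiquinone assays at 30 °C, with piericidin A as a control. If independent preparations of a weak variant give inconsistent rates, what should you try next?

Your rate, like the powder's weight, may include a companion. E. coli makes NDH2, another enzyme that passes electrons from NADH to quinone. In Yarrowia, varying amounts accompany complex I through nickel and size-exclusion columns, making inactive mutants seem active and piericidin-resistant. Carryover in your preparations is only a suspicion, but it would raise each rate differently.

With histones, the answer is purer protein. Here another column may fail, so change the substrate. Reassay each preparation with 200 µM deamino-NADH, which NDH2 essentially cannot use, alongside NADH, with and without piericidin. Carryover should show as insensitive activity with NADH alone. Compare variants using deamino-NADH, and leave rates near the fully inhibited wild-type baseline unnormalized.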